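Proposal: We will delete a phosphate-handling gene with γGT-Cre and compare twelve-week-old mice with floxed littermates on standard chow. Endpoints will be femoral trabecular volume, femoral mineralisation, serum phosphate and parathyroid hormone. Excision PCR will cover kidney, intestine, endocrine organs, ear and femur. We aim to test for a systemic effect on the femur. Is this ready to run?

Review: The applicants rely on a driver whose selectivity is checked in a handful of tissues. Such tools may also act in unexamined places, whose effects are then credited to the intended organ. Indeed, γGT-Cre can recombine in spine while long bone stays negative, and this probably explains vertebral defects that can distort body length and whole-body density.

That error, however, needs a measurement that takes in untested skeleton. Both bone endpoints here come from the femur, which is itself on the excision panel, so it stands in for nothing else. A change in an excision-negative bone, supported by mineral and hormone measurements, is appropriate evidence of a systemic effect. I recommend running the panel as listed and reporting the femoral and serum results together.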